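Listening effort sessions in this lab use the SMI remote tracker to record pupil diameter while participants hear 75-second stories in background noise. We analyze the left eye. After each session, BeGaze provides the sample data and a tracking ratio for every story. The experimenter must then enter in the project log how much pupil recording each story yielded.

1. Never log ratio times duration. The ratio counts blinks as tracked, apparently however long they last, so lengthy dropouts can go unpenalized.
2. Export raw left-eye diameters and event labels, because loss differs between eyes.
3. Before interpolation hides gaps, count positive diameters without blink labels. Divide by the sampling rate for measured seconds, then by 75 for coverage. Log both, since short gaps accumulate.
4. Exclude stories containing a blink over 5,000 ms, because real blinks last a few hundred milliseconds. Adjust this starting limit using our own blink durations.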